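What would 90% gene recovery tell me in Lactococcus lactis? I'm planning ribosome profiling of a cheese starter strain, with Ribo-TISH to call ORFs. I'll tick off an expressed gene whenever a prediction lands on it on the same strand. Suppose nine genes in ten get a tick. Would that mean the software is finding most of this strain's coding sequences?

**Best answer:** It would only show that calls touch those genes. In E. coli and several other bacteria, default Ribo-TISH, keeping the best call per start codon, often reports short fragments inside genes. Treat that as a risk to check in Lactococcus. Matching stops won't help, since in-frame fragments share their gene's stop.

Require one same-strand call and the gene to cover at least 70% of each other. Compare with 1% overlap, and if recovery drops steeply at 70%, inspect the lost genes for short nested calls. Report the 70% figure.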